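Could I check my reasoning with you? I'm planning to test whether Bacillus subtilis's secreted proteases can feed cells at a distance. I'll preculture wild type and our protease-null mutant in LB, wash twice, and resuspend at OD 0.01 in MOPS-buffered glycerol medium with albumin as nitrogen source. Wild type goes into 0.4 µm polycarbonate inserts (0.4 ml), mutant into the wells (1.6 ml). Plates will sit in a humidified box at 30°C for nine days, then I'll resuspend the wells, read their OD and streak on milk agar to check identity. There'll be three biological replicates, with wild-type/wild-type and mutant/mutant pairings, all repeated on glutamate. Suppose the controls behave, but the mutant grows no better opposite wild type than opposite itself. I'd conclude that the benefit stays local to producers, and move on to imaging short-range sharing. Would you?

Let's start with the nitrogen in albumin and see how it would reach a mutant cell. Wild type must grow and release protease, and then either the enzyme or its peptides must cross the membrane. Both are far smaller than the pores, and a small protein diffuses roughly a centimetre in nine days, so transport looks adequate. Protease could stick to the polycarbonate, but abundant albumin should occupy most binding sites. Wild type could also eat the peptides before they escape, but that would be the local benefit we are testing for.

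Next we need any mutant growth to show up as OD. Protease-deficient Bacillus is prone to lysis, and static cultures can leave films on plastic, so a late reading could miss some biomass. However, the glutamate pairings go through the same incubation and recovery. If they read well, losses large enough to erase a substantial rescue become unlikely. Wild type leaking into the well would produce false rescue, and the milk agar covers that.

The harder question is what escape does to the producers. The insert holds only a fifth of the liquid, so freely spreading protease could be diluted roughly fivefold relative to the wild-type/wild-type pairing, while mutants initially outnumber producers four to one and compete for peptides. Starting at OD 0.01, wild type needs those peptides to make more protease, and it might never get going, though results on this are mixed, and in some systems mixtures catch up with or outyield pure producers. Every control could still behave, because the wild-type/wild-type wells contain their own producers. Reading only the wells, we would call the benefit local when sharing had actually starved both populations.

I would keep the design with one addition: resuspend and read the inserts at harvest too. If wild type has grown well on albumin while the mutant opposite has not, I would be fairly confident that the benefit stays local under these conditions and would move on to imaging. If both have stalled, that conclusion carries a real risk of being backwards.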